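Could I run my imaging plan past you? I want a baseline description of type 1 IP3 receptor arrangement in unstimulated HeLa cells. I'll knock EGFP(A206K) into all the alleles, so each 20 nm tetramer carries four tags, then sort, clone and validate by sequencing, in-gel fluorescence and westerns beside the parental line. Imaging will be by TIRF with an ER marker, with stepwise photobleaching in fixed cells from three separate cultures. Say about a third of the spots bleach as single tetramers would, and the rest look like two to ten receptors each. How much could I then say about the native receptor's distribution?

I'll follow the receptor from gene to spot. Tagging every allele preserves native regulation, and your gels should reveal altered abundance, untagged subunits or free EGFP. Could the tags then glue tetramers together? Four tags on a membrane protein give some avidity, but A206K disrupts the dimer interface, weakening association to tens of millimolar. Even crowded tags would reach only roughly millimolar concentrations, so I don't expect them to build these clusters.

Next, some tags never mature, some lose fluorescence on fixation, and some bleach together. A tetramer will often show three steps, and larger counts will be approximate. These losses mostly shrink apparent clusters.

Finally, TIRF leaves out deeper ER and merges receptors within roughly 250 nm. Chance overlap could supply some pairs, but making two-thirds of spots multiples, some with ten receptors, would require a field too crowded to show well-separated puncta.

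I'd therefore conclude that native type 1 receptors in the basal ER of unstimulated HeLa cells very likely exist as single tetramers and small clusters of up to about ten. Most receptors are clustered: if clusters average roughly four, singles make up a third of spots but only a ninth of receptors. I wouldn't infer direct contact within clusters or extend those proportions to deeper ER.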